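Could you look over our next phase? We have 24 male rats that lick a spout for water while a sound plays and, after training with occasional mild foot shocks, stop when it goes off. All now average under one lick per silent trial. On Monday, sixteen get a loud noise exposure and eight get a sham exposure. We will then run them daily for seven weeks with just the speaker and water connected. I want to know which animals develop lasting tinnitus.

Your tally would include rats without tinnitus, because unpunished suppression fades until even shams pass their baseline cutoff. Leave the shocker connected for both groups, at each rat's final training current and schedule. Shock at most half of silent licks, never in the first two seconds, with caps of two shocks per preceding sound band and ten per session. Tinnitus-like licking can survive this limited punishment, although some apparent recovery could be relearning. Confirm that shams stay suppressed, then count rats consistently above cutoff after at least one band throughout weeks five to seven.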